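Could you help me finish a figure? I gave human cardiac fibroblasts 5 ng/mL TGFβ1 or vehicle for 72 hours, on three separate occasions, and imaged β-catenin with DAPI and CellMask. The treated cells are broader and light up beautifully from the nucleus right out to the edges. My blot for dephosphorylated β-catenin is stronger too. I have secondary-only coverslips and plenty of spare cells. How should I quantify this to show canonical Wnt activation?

The brightness running "right out to the edges" is what catches my attention. TGFβ can increase every part of a fibroblast's β-catenin signal, your dephosphorylated band included, with no gain in Wnt transcription. You need to ask whether the nucleus gained proportionally more than the cytoplasm.

Draw nuclei from DAPI and use the remaining CellMask area as cytoplasm. Get each compartment's background from your secondary-only coverslips, since leaving it in drags dim cells towards a ratio of one. For every cell, work out (nuclear mean − nuclear background) / (cytoplasmic mean − cytoplasmic background). Plot the three paired experiment summaries beside both intensities. Because your cells spread, repeat this with a perinuclear ring.

Use your spare cells for APC knockdown against non-targeting siRNA, which should push the ratio up. If TGFβ1 does likewise, activation is plausible. If its ratio holds or dips, label the figure "accumulation without nuclear enrichment".

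Published results conflict, and cardiac cells may differ, so confirm with AXIN2 or TOP/FOP under matched serum conditions.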